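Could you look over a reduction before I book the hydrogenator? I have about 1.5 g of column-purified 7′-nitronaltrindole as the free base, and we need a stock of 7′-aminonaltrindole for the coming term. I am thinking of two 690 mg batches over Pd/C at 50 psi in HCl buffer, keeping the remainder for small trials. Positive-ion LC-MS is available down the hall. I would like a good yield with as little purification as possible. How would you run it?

I would change the reagents. Under the conditions you propose, this substrate gives a monochlorinated byproduct along with the amine. How much is uncertain, but it costs you product and could react in any later coupling. Raney nickel with hydrazine gives a good yield of clean amine without chromatography, and takes less time, money and workup.

1. Set up in a hood, since hydrazine is toxic and Raney nickel is pyrophoric.
2. Dissolve 690 mg of the nitro compound in 30 mL of ethanol, with no HCl.
3. Add 2 teaspoons of wet Raney nickel a little at a time.
4. Add 561 μL of hydrazine dropwise. This is 7.7 equivalents when dispensed as the monohydrate.
5. Stir under nitrogen for 1 hour at room temperature, leaving an outlet for gas.
6. Filter without letting the cake dry, concentrate the filtrate, and confirm the amine at m/z 430.

If your lab cannot use those reagents, first try Pd/C with acetic acid replacing HCl. The yield is good, and I would expect no chlorination, but verify that as follows.

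1. Use your free base, as a hydrochloride would bring chloride back.
2. Take two small Pd/C reductions to completion, one in your HCl buffer and one in acetic acid.
3. Search both crudes by LC-MS for a separate peak showing m/z 464 and 466 in a 3:1 ratio.
4. If only the HCl sample has it, drop HCl. If both do, look for a chlorinated precursor or stray chloride. If neither does, proceed, but examine the full-scale crude as well.

HCl is the likeliest source of the chlorine. These spectra will not tell you where it sits or how it got there, and both questions remain open. You need neither answer to make your stock, so skip the booking and run both batches with nickel and hydrazine.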